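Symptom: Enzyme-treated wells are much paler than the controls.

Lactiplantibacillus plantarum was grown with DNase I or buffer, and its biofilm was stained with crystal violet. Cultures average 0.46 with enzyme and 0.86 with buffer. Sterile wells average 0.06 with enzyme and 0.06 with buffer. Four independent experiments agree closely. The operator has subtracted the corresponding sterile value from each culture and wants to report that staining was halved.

Dismissing this decrease as a blanking artefact would throw away a sound result. Matched blanks can create false inhibition when protein adds stain to sterile wells but adds less in cultures. That situation calls for a shared buffer blank, with the protein-only signal reported separately.

Here both sterile groups read 0.06, so the enzyme contributes no measurable background to oversubtract. Keep the usual calculation: (0.46 − 0.06)/(0.86 − 0.06) = 0.50. Report a 50% reduction in biofilm staining, with its uncertainty across the four experiments.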